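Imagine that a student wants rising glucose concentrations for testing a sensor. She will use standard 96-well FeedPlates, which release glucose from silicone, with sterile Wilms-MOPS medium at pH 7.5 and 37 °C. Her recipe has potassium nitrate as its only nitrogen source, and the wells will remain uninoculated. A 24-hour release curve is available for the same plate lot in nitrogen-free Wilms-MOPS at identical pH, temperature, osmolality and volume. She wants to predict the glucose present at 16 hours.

Read the 16-hour value from the existing curve, including its intercept.

**Question 1. How does she turn that curve into a concentration?**

She calculates m = v × 16 h + m0, where v is the fitted release rate and m0 is the glucose freed in the initial burst. Dividing this mass in milligrams by the remaining liquid volume in milliliters gives the concentration in g/L.

**Question 2. When would a nitrogen-free curve give the wrong answer?**

It would fail if her recipe contained ammonium. For standard 96-well FeedPlates with cell-free Wilms-MOPS at pH 7.5 and 37 °C, more than about 20 mM ammonium lowers measurable delivery by roughly half. The sulfate, chloride and nitrate salts of ammonium all do this, so such recipes need a curve recorded with the ammonium present.

**Question 3. Does her nitrate call for a new curve?**

It does not, because potassium nitrate causes no such drop in this system. Her wells contain neither ammonium nor cells that could make it, and the other conditions match. She should use the existing curve and start testing the sensor.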